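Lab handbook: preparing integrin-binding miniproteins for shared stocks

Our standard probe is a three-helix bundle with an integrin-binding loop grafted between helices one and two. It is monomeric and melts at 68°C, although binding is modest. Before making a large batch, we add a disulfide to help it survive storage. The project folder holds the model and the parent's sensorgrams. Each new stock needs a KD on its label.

1. Include a scaffold-only disulfide joining the ends of helices one and two farthest from the loop. Even stable bundles can splay, and tethering stiff helices may realign the loop.
2. Also make a junction pair and a loop-to-helix-three pair, because evidence is too sparse to predict the winner.
3. Titrate each beside the parent, and never copy the parent's KD onto the label. A remote bond can tighten binding over tenfold, surpassing bonds beside the loop.
4. Stock the monomer with the best affinity and off-rate, because heat resistance does not establish binding geometry.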